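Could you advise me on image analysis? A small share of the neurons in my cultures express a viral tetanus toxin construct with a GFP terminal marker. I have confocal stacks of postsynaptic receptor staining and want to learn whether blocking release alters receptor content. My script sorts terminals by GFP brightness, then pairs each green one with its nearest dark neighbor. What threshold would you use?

Most people would first tighten the threshold until controls show only background fluorescence. That fails because toxin levels too low to reveal GFP can still cleave VAMP2. Many dark neighbors may be silent, which shrinks any difference.

Instead, infect sister cultures on the same day, equally sparsely, with either the toxin virus or a matched reporter-only virus. Compare receptor staining opposite green terminals in both groups, treating coverslips as units. Evidence on how often dark terminals are silenced is thin, so stain for uncleaved VAMP2 before trusting a null from your stacks.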